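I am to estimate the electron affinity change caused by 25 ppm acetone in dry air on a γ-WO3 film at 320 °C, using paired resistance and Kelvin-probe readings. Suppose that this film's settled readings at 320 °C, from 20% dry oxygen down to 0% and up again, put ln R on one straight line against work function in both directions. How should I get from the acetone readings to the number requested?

Oxygen calibration fails when resistance and work function are related non-monotonically, as happens on flame-made, undoped γ-WO3 annealed at 500 °C. My film's series is linear and retraces at the very temperature I need, so it qualifies as the band-bending reference.

I'll fit the oxygen points to obtain the slope b of ln R against φ. Then I'll express the settled acetone readings relative to dry synthetic air, as ln(R/R_air) and Δφ. The band-bending change is ln(R/R_air)/b. With the bulk Fermi position taken as fixed, as usual, the affinity change is

Δχ = Δφ − ln(R/R_air)/b.

To get my signs straight, imagine that b is 17 per eV and acetone cuts the resistance to a quarter. Band bending would change by −1.386/17, or about −0.082 eV. If φ fell by 0.100 eV, the affinity change would be about −0.018 eV.

I'll read the 25 ppm point against the oxygen line and report the offset as the affinity change.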